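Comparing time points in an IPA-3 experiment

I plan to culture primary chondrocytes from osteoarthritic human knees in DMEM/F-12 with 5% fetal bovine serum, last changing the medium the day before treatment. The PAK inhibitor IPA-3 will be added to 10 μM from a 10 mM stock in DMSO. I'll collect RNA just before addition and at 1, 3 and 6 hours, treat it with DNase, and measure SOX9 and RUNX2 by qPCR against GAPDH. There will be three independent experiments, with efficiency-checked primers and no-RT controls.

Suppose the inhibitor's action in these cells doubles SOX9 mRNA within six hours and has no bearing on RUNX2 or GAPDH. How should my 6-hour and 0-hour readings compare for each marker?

From the chondrocytes' side, very little happens at time zero apart from the arrival of the drug. They have sat in the same medium since yesterday, so the burst of signalling that follows fresh serum has largely subsided. They cool briefly while you dose them, rewarm within minutes, and spend six more hours in familiar surroundings. Dedifferentiation in culture could shift SOX9 between samples, but it unfolds over days and passages, and should contribute little in this window.

The cells also meet DMSO, which your 0-hour sample never sees, so any solvent effect on cartilage or hypertrophy markers would be credited to IPA-3. However, your 1,000-fold dilution gives only 0.1%, or about 14 mM. It crosses the membrane quickly, leaving no sustained osmotic stress, and marked effects on differentiation generally need concentrations nearer 1% or longer exposures. To erase your result, it would have to halve SOX9 within six hours, which is unlikely at this dose. A 6-hour DMSO well would document that, but I wouldn't expect it to change the reading.

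Under your supposition, GAPDH-normalised SOX9 should be about twice as high at 6 hours as at 0 hours, meaning that its ΔCt falls by about one cycle with efficient primers. RUNX2 should stay at about its starting level, with a ratio near 1 and essentially no change in ΔCt.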